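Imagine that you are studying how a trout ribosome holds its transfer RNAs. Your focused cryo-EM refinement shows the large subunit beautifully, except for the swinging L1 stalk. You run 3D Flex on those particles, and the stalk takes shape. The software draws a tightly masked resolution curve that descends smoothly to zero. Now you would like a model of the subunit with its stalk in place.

Before you build, take the mask off. Both flexible half-maps were made with one deformation model, which can put matching noise into them. If that noise lives mainly in the solvent, a tight mask removes your evidence. Noise substitution won't settle this, because it addresses correlation caused by masking.

Keep your gold-standard focused refinement as the control. For each reconstruction, take the unfiltered halves and calculate the Fourier shell correlation, FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²). Here F₁ and F₂ are their Fourier coefficients, and the sums run over one shell. Do it unmasked, then with the same tight mask.

Now comes the step that matters most. Follow the unmasked curve all the way to Nyquist. It should drop earlier than the masked one and remain near zero. A late plateau, bump or climb that the control lacks suggests overfitting, so write down where it starts. If both show it, seek a common cause, such as duplicated particles.

Next, compare density and local resolution between the maps, taking the core and stalk separately. With a clean curve and improved density, you may refine against the flexible map to its local resolution.

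With a suspect curve, distrust everything at or finer than the onset. You can still use that map for the stalk, if the stalk is resolved at a clearly coarser level. Low-pass filter to its local resolution or a little coarser. Fit known or predicted structures with distance restraints, and don't interpret side chains or individual bases. Then refine the full subunit against the conventional map, keeping reference restraints.

Finally, confirm that your helices match the filtered density, and calculate model-map FSC against the conventional map. Publish the masked and unmasked curves, and say which map supported each region.

This problem is not inevitable, and its frequency, cause and effect on the molecule's density remain unsettled. Even a clean curve cannot guarantee an unbiased map.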